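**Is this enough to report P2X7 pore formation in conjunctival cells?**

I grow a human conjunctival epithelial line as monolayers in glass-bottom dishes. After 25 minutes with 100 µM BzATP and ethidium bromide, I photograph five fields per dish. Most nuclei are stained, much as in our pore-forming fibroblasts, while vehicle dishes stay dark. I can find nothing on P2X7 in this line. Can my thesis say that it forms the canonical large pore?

**Best answer:** A nucleus lights up once enough ethidium has crossed the membrane and bound DNA, whatever route it took and however late it arrived. Because ethidium is small, cells with restricted permeability can eventually look just like your fibroblasts. The canonical pore passes cations up to about 900 Da, so your claim needs a bigger dye and a comparison of onset times.

Prepare parallel dishes for ethidium bromide and TO-PRO-3, whose salts weigh 394 and 671 Da. For each dye and cell type, include vehicle, BzATP, and BzATP with a selective antagonist. Separately, demonstrate an antagonist-sensitive calcium rise that depends on extracellular calcium.

Replace the photographs with recordings, taking a frame every few seconds for at least 20 minutes at 37°C with stable pH. Excite ethidium at 543 nm and collect near 605 nm. For TO-PRO-3, use 633 and 661 nm. Call a cell positive when it exceeds that dye's vehicle mean by three standard deviations, and report both the percentage and the time to first uptake. Omit shedding cells, which can stain without any pore. Watch for blebs, and assay caspase-3 and viability at around 20 hours.

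Then interpret the dyes together:

- If both enter and the antagonist inhibits them, your claim is supported.
- If your line admits only ethidium while fibroblasts admit both, write "ethidium permeability without detectable large-pore formation under these conditions." Try more agonist or more time to check for slow entry.
- If the fibroblasts also exclude TO-PRO-3, troubleshoot first.

Follow up a mismatch by testing stratified cultures, which may behave differently. Also look for truncated P2X7 by splice-junction PCR and an antibody that binds outside the C-terminus. Word this cautiously, since the evidence comes from a single epithelial line, truncation is only a correlate, and ethidium's route is unknown. The dyes also carry different charges, so avoid quoting a size cutoff.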